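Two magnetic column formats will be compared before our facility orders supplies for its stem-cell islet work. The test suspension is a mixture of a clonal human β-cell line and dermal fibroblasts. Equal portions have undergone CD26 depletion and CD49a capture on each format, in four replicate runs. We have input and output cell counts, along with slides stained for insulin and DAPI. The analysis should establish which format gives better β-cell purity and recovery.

Reporting the insulin-negative cells as δ carryover would misidentify them. That problem can arise when this sort is applied to stem-cell-derived islets, which contain δ cells. Reports conflict, so check future islet preparations with insulin and somatostatin staining. Our input contains only a β-cell line and fibroblasts, leaving no δ population to capture.

The existing slides therefore suffice. We will count several hundred cells per slide and calculate purity as insulin-positive cells divided by nuclei. Recovery will be output β cells divided by input β cells, compared between formats within runs.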